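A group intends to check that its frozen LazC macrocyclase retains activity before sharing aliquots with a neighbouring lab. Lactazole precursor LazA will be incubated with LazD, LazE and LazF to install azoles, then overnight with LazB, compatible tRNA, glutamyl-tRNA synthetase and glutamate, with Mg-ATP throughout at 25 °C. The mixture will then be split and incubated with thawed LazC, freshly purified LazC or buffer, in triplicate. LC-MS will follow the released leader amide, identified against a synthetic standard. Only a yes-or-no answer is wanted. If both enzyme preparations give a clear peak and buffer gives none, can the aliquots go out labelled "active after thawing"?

LazA first meets LazD and LazE, which use ATP to form azolines, and LazF, which oxidises them to azoles. During the overnight step, the synthetase charges tRNA with glutamate and LazB transfers that glutamate to serines. The peptide then needs glutamate elimination to form the dehydroalanines that LazC joins. No separate eliminating enzyme is listed, but LazF supplies that activity too and is still in the tube. The tRNA is compatible and Mg-ATP is present throughout, so the necessary components are there.

By morning, the peptide may be a mixture of modification states, because staging the enzymes need not reproduce their preferred order of action. Some tRNA may have decayed, and some dehydroalanines may have reacted with any thiols present. These risks could lower the yield or change which macrocycle forms, which would matter if the aim were to make authentic lactazole. Here, all three arms draw on the same mixture, and a clear peak with fresh LazC shows that enough usable substrate survived.

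After the split, LazC joins two dehydroalanines and expels the leader as an amide when the pyridine ring forms. The measured fragment therefore reports the final step of the reaction in question. An ordinary contaminating protease would leave a carboxylic acid, which the mass and synthetic standard distinguish from the amide. Slow chemical cleavage at a dehydroalanine could give an amide, but that would also appear with buffer, as would anything released by the upstream enzymes overnight or during sample handling. A long incubation could let a partly damaged preparation catch up with a fresh one, but the label makes no claim about how much activity remains.

The tested enzyme has been frozen and thawed just as the neighbours' will be. If both preparations give the clear peak and buffer gives none, the aliquots can go out labelled "active after thawing".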